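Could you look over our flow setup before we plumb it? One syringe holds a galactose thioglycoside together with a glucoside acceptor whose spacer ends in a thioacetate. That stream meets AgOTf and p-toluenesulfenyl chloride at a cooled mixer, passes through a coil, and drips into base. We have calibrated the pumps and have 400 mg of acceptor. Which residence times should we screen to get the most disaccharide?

Change the plumbing before screening times. Your mixer exposes the thioacetate to fresh promoter, which probably attacks its sulfur as well as the donor's, so every residence time could give next to nothing. Activate the donor upstream and introduce the acceptor at a second mixer.

1. Combine dry donor with 3 equivalents of AgOTf at −78 °C, then meter in exactly 1.0 equivalent of sulfenyl chloride. Any excess travels downstream to the spacer.
2. Make the first coil long enough that a quenched sample shows no donor by TLC. Its volume equals total flow rate times activation time.
3. Feed in 0.9 equivalent of chilled acceptor, let the mixture warm toward −20 °C, and quench with diisopropylethylamine once the acceptor is consumed.

Silver chloride precipitates, so use a stirred vessel for activation if your tubing clogs.

Support for this order comes from limited batch chemistry, and your activated donor must survive the transfer. Try a little in a flask first, confirming the product mass and intact thioacetate.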